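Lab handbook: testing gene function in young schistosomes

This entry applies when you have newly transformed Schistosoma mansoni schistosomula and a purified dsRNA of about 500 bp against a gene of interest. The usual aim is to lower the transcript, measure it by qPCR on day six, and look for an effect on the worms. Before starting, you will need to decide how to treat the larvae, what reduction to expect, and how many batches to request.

The choice that matters most is leaving the dsRNA in the medium.

1. Soak about 400 worms in 1 ml with 30 µg/ml dsRNA for six days, without electroporation. They probably ingest it almost from the outset. Pulsing and promptly washing yields only about 0–15% knockdown in the gut and 50% in the tegument. Extra dsRNA is unlikely to help and can be toxic, so never exceed 90 µg/ml.

2. Culture in Basch Medium 169 with 5% serum. Nearly all worms should survive a week in it, whereas most die in RPMI.

3. Pilot each gene. Anticipate over 75% knockdown for gut and tegument targets and 40–75% elsewhere, although the link to tissue is unproven.

4. Check published protocols for a wash before borrowing their effect sizes. Emptying a cuvette holding 30 µg into 1 ml of culture supplies a full soaking dose, so the pulse may get undeserved credit.

5. If you need a pulse, compare soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. Give every arm an irrelevant-dsRNA control. The washed arm estimates what the pulse delivers alone.

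6. Size the experiment once delivery works, because weak effects are costly to detect. Convert fractional knockdown k to d = −log2(1 − k) cycles. Use roughly 8(s/d)² + 2 independent batches, where s is the pilot's standard deviation of paired ΔCt differences, for 80% power at two-sided 5% significance.

7. Put qPCR primers outside the dsRNA region, because template DNA can survive DNase and conceal knockdown.

8. Measure untargeted transcripts to check specificity, and assay protein activity, since silenced worms may look normal.

This advice rests on limited work with few genes and one pulse setting (125 V, 20 ms), and findings elsewhere are mixed. Confirm it using step 5, and retest for siRNA, older schistosomula, adults or other settings, where electroporation may matter more.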